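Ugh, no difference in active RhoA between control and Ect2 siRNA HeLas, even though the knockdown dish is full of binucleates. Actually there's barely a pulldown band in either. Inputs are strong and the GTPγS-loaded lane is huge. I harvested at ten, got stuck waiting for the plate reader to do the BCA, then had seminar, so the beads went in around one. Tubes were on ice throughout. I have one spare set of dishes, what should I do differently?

The three-hour wait is the likely culprit, because RhoA hydrolyzes its GTP in lysate even on ice. GTPγS resists hydrolysis, so that lane shows the beads work, and the binucleates suggest the knockdown did too.

- Have everything cold and the beads aliquoted. Lyse, spin for two minutes and get onto beads within ten minutes.
- Save an aliquot for a later BCA, use equal volumes and normalize to input RhoA.
- Bind for 45 to 60 minutes at 4°C, wash quickly and add sample buffer.
- Snap-freeze spare cleared lysate immediately as a backup, or all of it if interrupted.

Ect2 activates RhoA mainly during division, so asynchronous cells may still show little difference. If the bands return but match, try synchronized anaphase cells or stain furrow RhoA after TCA fixation.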